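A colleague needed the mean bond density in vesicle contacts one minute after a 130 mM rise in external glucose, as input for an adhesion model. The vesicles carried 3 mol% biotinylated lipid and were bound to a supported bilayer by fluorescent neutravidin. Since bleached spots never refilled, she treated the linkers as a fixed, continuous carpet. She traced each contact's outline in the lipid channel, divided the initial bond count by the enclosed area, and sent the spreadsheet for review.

The denominator needs correcting, because the outline probably encloses membrane that is no longer adhered. Water blisters open when the osmotic pressure jump exceeds roughly c√(k·kBT), with c the bond density, k their stiffness and kBT the thermal energy. At 130 mM, they can occupy up to about half the contact.

Bleaching tests only thermal motion. Blisters stretch bonds and drive them much harder, sliding them intact into places where the membranes remain close. Her crowded layer should therefore show small, peripheral, linker-free holes.

She should redo the calculation as follows.

1. Outline dark holes in the neutravidin channel and match them to lipid domes.
2. Subtract their area from the contact area.
3. Sum background-subtracted linker intensity over the remainder and compare it with the pre-shock total. Evidence for bond conservation is limited, and a loss beyond photobleaching would suggest breakage.
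4. If the total holds, divide the initial bond count by the remaining adhered area.

Contacts expand mostly by the area of their blisters, so the true density may barely change where her spreadsheet implies dilution.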